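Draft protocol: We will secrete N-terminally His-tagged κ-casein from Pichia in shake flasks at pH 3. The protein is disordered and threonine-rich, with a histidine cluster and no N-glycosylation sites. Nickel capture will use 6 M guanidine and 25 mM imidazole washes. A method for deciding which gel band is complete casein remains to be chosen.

Comments: N-glycans are the usual concern with yeast, but this chain has nowhere to attach them. The harder problem is picking one species from a family of related forms. Where their mobilities overlap, the mixture looks simpler than it is, much as an opened circular plasmid and a linear one of similar length make a single band.

Here proteolysis removes length while O-mannosylation adds apparent mass, so picking the top band could overstate intact yield. Even that band may be a fragment. It may also be tagless despite these washes, probably held on the resin by native histidines. Add the following steps.

1. Compare anti-tag and anti-casein blots, ideally including a C-terminally tagged construct.
2. Edman-sequence every major band, including the highest.
3. Test for glycans by periodic acid–Schiff staining and α-mannosidase, with an enzyme-only lane. Digestion may be incomplete, so do not infer length from it.
4. Assign full length only where both termini are supported.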